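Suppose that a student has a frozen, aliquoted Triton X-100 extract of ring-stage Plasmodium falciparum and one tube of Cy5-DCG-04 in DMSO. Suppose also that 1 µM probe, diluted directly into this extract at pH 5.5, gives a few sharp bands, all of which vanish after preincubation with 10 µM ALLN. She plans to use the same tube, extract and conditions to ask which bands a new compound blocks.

**1. When does this probe need preparation beyond dilution?**

It needs it when it labels proteins that a cysteine protease inhibitor cannot protect. The standard probe is an ethyl ester, and in ring-stage Triton extracts it ordinarily gives a number of bands, only a few of which are active cysteine proteases. The usual remedy is to incubate it for 1 h in 10 mM NaOH and 10% DMSO, which makes the labelling more specific.

**2. Which detail decides whether this student needs that step?**

ALLN removes every one of her bands, with the very probe batch, extract and conditions that she will use again. She has no inhibitor-resistant background for the base to reduce. That holds whether such background comes from the ester group, as seems likely, or from a reactive impurity.

**3. How should she test her compound?**

She should preincubate equal portions with vehicle, the compound or 10 µM ALLN, and compare the ALLN-sensitive bands on one gel. For labelling, she should go on diluting the probe straight from DMSO.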